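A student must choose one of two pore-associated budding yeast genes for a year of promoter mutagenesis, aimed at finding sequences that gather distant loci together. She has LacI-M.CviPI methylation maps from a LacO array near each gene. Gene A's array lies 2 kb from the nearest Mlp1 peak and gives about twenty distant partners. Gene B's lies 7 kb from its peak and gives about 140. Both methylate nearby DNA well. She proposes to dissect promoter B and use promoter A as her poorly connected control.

**1. Do the maps justify these roles for the two promoters?**

They do not. An array within about 3 kb of a pore anchor can report several-fold to over tenfold fewer distant partners than one at 6–9 kb, probably because a short tether confines it. Placement alone could produce her sevenfold gap. Good local labeling is no reassurance, since it persists at either spacing.

**2. What should she do before making any promoter mutants?**

She should reinsert A's array about 7 kb from its peak, with no nearer Mlp1 site on either side. She should then map both genes with 256 repeats and the same weak, two-hour induction. A distant partner is a nucleosome-depleted region beyond 30 kb or on another chromosome that exceeds the array-free control at log2 fold change above 0.7 and adjusted P below 0.05.

**3. How should the outcome guide her choice?**

If A's count approaches B's, A is unsuitable as the control. If it stays low, her plan gains support. Because insertion context may also matter, a second site at matched distance would strengthen the decision.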